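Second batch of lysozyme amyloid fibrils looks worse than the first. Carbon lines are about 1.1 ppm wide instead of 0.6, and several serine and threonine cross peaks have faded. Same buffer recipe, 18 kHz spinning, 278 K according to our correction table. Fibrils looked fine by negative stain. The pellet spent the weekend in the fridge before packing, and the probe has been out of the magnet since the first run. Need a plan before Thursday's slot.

Suspect the probe first, since reinstalling can disturb the angle, shims and cooling. A weekend in the fridge rarely harms fibrils.

- Before Thursday, set the angle on KBr, shim on adamantane and recalibrate decoupling. Carbonyls broadening most suggests the angle, while uniform broadening suggests shims.
- Recheck the temperature with KBr at 18 kHz, as the table may be outdated and warming can fade mobile serines and threonines.
- Rerun the first rotor if you have it. If it's sharp, the second batch is at fault.
- In that case, check the water signal, and if it's low, add a few microlitres of water and equilibrate overnight.

Persistently shifted or doubled peaks suggest polymorphism, which negative stain can miss. Regrow with about 5% first-batch seeds, and use Thursday for the original sample.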